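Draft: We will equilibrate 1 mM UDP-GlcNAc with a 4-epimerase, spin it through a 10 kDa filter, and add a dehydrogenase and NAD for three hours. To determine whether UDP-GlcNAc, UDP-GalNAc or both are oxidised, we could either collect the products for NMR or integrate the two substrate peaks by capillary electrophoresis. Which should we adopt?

Comments: You are counting on complete removal, but an activity that is merely diminished can still dominate a result. Supposed gene knockouts sometimes retain protein, probably through a downstream translation start, so the protein may be wrongly judged dispensable.

Your equivalent is epimerase surviving the filter. It could keep resupplying one isomer from the other, making a specific dehydrogenase empty both peaks. Adopt the product analysis, and establish that interconversion has stopped:

1. Add fresh UDP-GlcNAc to filtrate without dehydrogenase, and monitor epimerisation for three hours.
2. If it occurs, remove the epimerase another way and retest.
3. Assay UDP-GlcNAc never exposed to epimerase.
4. Identify early and late products, assigning substrates only from reactions shown to lack epimerase activity.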